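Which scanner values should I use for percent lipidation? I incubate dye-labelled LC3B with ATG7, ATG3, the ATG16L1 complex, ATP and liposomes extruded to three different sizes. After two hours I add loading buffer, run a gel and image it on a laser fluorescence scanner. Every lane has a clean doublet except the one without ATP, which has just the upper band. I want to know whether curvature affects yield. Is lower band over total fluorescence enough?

**Best answer:** That ratio can run high. ATG7 uses ATP to AMPylate LC3B, and this soluble intermediate can land in the same band as LC3B-II. Both carry your dye, so the scanner counts both. Leaving out ATP eliminates both too, so your clean control cannot distinguish them.

Repeat the reactions with precleared proteins, adding tubes without ATG3 and without liposomes. Before any detergent goes in, spin at about 180,000 × g for 30 minutes. Promptly remove all the supernatant, bring it and the pellet to the same volume in loading buffer, and run equal volumes. From unsaturated, background-subtracted scans, calculate:

**% lipidated = 100 × lower pellet band / all LC3B bands in pellet plus supernatant**

A lower supernatant band that survives omission of ATG3 points to the intermediate, while the control pellets show nonspecific sticking.

Small liposomes can sediment poorly, which could masquerade as a curvature effect. Check recovery for each size with a lipid tracer in another fluorescence channel, and spin longer or use flotation if necessary.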